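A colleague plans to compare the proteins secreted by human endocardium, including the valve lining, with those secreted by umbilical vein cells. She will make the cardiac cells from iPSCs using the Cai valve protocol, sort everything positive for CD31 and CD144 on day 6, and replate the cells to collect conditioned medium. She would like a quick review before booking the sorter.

I would change the gate. That pool expresses both LEPR and CLDN5, whose RNAs mark endocardium and vessels respectively in human fetal heart, so her medium may include vascular secretions. NPR3 is a poor substitute, since its RNA goes undetected in fetal valve endothelium. She should try collecting live CD144+ LEPR+ CLDN5− cells, saving CLDN5+ cells and some total pool. Because enrichment is unproven, she should run qPCR for endocardial ADGRG6, ART4 and TMEM108 and vascular PDGFB, A2M and PREX2. Collect medium once her fraction looks more endocardial than both comparators and expresses valve genes.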